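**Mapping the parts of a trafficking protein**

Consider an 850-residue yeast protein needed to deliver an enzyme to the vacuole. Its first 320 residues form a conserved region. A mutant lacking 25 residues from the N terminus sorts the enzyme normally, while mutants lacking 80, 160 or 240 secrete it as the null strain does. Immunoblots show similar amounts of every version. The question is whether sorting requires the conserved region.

These data leave the question open, because no mutant lacks the whole region. Cutting into a fold leaves a fragment that may obstruct or mislocalize an otherwise usable protein. Successive cuts can repeat the same damage, and an immunoblot says little about folding. Function can therefore disappear partway through a deletion series and return at its end.

Extend the series to the boundary indicated by structure and conservation. Since that estimate is imprecise, try deletions of, for example, 310, 325 and 340 residues. Truncate from the opposite end to test the first 320 alone. Quantify sorting for every mutant, wherever it localizes, on a scale from null (0%) to wild type (100%), and graph it against deletion length. Retest any recovery in fresh transformants.

Partial sorting by a complete deletion establishes that the region is dispensable under these growth conditions, at the measured cost in efficiency. Failure at all endpoints favors a requirement, particularly if the proteins are abundant and retain partner binding. In that event, follow up with short alanine substitutions at conserved positions in the intact protein.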